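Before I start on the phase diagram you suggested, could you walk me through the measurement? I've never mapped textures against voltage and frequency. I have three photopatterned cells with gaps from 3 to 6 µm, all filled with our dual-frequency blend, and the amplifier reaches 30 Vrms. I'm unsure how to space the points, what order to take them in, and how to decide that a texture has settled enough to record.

Take a coarse map of one cell first, sweeping voltage at fixed frequency, then add points only where the texture changes. Start with the middle gap, between crossed polarizers, at a temperature held within about 0.2 °C.

Find the crossover frequency first, since it sets your spacing. Apply around 10 Vrms and raise the frequency until the molecules stop standing up and the birefringence colours return. Choose about nine frequencies, such as 0.1, 0.3, 0.6, 0.8, 1, 1.2, 1.5, 2 and 4 times that value. Use a sine wave with no DC offset, and measure the voltage at the cell, because amplifiers can droop at high frequency.

At each frequency, try 0, 0.5, 1, 1.5, 2, 3, 4, 6, 8, 12, 16, 22 and 30 Vrms. Step up and then back down, recording the branches separately, since textures often depend on history. Leave high frequencies at high voltage until last, because they heat the sample and shift the crossover.

Between sweeps, check that the original zero-field texture returns, looking without polarizers too for fine lines. If a defect network lingers, low frequency alone may not erase it. Try sweeping from about 3 to 0.6 times crossover at around 8 Vrms over tens of seconds, since fluctuations near crossover can break up the lines. Hold at the low end until clear, switch off and check again. Melt and slowly cool the cell if the original texture still doesn't return.

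To judge settling, take an image every five seconds with fixed exposure. Accept a point when the texture type is unchanged and the brightness or line density drifts by less than about 2% over 30 seconds. Simple reorientation usually takes under a second, but defects and points near boundaries can take minutes. Cap the wait at five minutes and label anything still changing as evolving, or as dynamic if it moves steadily. Hold a few points for half an hour to test your rule.

Then locate each boundary by halving the voltage interval three or four times, always approaching from the same side, and repeat it three times for error bars. Allow a day or two for this cell, and concentrate on the boundaries in the others. Plot against voltage, because simple reorientation thresholds barely depend on gap, so shifts help reveal the pattern's influence.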